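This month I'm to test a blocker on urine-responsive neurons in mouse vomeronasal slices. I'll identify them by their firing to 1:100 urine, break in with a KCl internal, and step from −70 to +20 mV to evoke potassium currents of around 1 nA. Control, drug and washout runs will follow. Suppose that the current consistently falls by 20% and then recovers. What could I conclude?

Rundown is the obvious objection, but it wouldn't reverse on washout. More striking is that I'd be measuring a modest fractional block in an experiment involving dilute urine. Such fractions become unreadable when the signal is barely above noise. The urine-evoked current is only 2–4 pA, which is why work on partial block of sensory currents is better done in E1050 steroid responders, at about 500 pA.

Here, though, urine only picks out the cells. The current I measure comes from a voltage step, and a fifth of 1 nA is 200 pA, far above the noise. I'll select cells with urine as planned and compare each with its own control. That result would let me conclude that the blocker reversibly reduces their voltage-gated potassium current by about 20% at this dose and voltage.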